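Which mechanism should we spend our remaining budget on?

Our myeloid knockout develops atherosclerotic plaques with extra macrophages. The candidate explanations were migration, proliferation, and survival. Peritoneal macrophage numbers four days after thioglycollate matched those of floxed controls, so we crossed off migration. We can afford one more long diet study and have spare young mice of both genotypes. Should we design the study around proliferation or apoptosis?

Put migration back on your list before committing the money. A late peritoneal count behaves roughly like influx divided by per-cell loss rate, so reducing both can leave it untouched. Nobody knows how often this happens, and cancellation remains an unproven explanation, but your spare mice let you check for a hidden defect.

1. Pilot your LPS batch. Unless it clearly lowers control macrophage counts in four hours, the experiment cannot be interpreted.
2. Set equivalence margins and group sizes. For 80% power, each of four arms needs about 32s²/(ln Q)² mice, where s is the pilot standard deviation of natural-log counts and Q is the fold difference in retention you want to detect.
3. Give 1 mL of 4% thioglycollate intraperitoneally. On day 4, randomize within genotype to intraperitoneal LPS (1.25 µg in 250 µL) or PBS.
4. Lavage after four hours. Obtain absolute numbers of live F4/80-positive macrophages, gating out eosinophils.
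5. Calculate retention as the LPS geometric mean over the PBS geometric mean. Regress log counts on genotype, treatment, and their interaction. Exponentiating the interaction gives Q, knockout retention over control retention. Values above 1 point to poor exit.
6. Run transwells regardless, with about six mice per genotype. Seed 100,000 LPS-unexposed macrophages in serum-free medium with 0.5% BSA over 5 µm pores, with or without 10 ng/mL MCP-1 beneath. Count the underside at 18 hours. Analyze the two conditions separately, since dividing by baseline can erase a general motility defect.

If Q's confidence interval excludes 1 and the transwells agree, build trafficking measurements into the diet study, because you still need to show that it matters in plaques. If both assays' intervals sit inside your margins, prioritize proliferation and survival. Anything else leaves migration open. Should the assays conflict, check viability and LPS-induced cytokines, since death, adhesion, clotting, or altered LPS sensing can also change recovery.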